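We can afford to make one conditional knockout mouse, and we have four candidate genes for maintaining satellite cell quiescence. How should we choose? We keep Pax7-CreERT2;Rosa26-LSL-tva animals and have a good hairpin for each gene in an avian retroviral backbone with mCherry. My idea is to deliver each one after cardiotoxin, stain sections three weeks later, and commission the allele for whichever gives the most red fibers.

That ranking could buy you the wrong mouse. Cardiotoxin drives activation and fusion by itself, so your winner might simply alter regeneration or have the strongest viral stock.

Screen in uninjured animals. RCAS does favor cycling cells, yet concentrated stock given repeatedly into the bloodstream can label enough satellite cells for this comparison. Starting three days after tamoxifen, give one tail-vein dose a day for three days, and include a scrambled group. Verify in a subset that fibers are still dark at 72 hours. Take the remaining muscles three weeks after dosing and fix them at once.

Before ranking anything, confirm that red single cells in controls are over 95% Pax7+ and under 5% MyoD+. High MyoD there suggests accidental activation. Then favor the gene whose knockdown consistently raises both the MyoD+ fraction and the activation index, which is red fibers divided by red single cells across whole sections. Dividing helps offset uneven infection.

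This approach has slim support and has not worked equally well everywhere. First check how many Pax7+ cells turn red, using mice without TVA for background and EdU during injections for proliferation bias. Your knockout can then test whether the effect extends beyond the labeled cells.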